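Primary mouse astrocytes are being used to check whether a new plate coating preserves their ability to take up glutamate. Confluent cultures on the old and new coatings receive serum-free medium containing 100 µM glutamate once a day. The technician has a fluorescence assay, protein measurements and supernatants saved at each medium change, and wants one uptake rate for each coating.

Protein P (mg), taking up glutamate at rate u (nmol/h/mg) from volume V (mL), lowers its concentration by s = uP/V µM hourly. The supply therefore lasts roughly 100/s hours. Any later sample shows the same loss, whatever u is.

Astrocyte-like glioblastoma monolayers can reach that point within 3 hours, leaving 21 nearly glutamate-free. Astrocytes also have high-affinity transporters, so the saved supernatants may merely record supply. The glioblastoma evidence is mixed, so test the timing here.

Collect at 0, 0.5, 1, 2 and 3 hours, subtract cell-free changes, fit s before the curve flattens, and compute u = sV/P.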